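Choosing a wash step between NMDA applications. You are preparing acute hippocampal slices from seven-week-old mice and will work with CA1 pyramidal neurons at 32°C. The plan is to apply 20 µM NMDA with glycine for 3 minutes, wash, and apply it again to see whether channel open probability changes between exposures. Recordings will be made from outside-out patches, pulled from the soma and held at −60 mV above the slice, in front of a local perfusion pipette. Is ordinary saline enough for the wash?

Yes, wash with ordinary recording saline.

This dose needs more care when it is bath-applied to intact CA1 neurons in young adult slices. Experience there is that some cells can remain depolarized permanently, so analyzing the survivors can favor resistant ones. Those experiments are best ended with an immediate application of the antagonist APV.

Your recording comes from an excised patch. There is no neuron attached that must repolarize, and the amplifier sets the voltage across the membrane. Adding APV would only introduce a drug that has to be cleared before the second response can be trusted.

Proceed as planned.

1. Record a stretch in agonist-free saline to check the seal and background activity.
2. Apply NMDA with glycine for 3 minutes, directing the outflow away from the slice.
3. Return to saline until agonist-evoked openings stop.
4. Reapply the agonists after a fixed interval.

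Reject patches with unstable seals by your normal criteria, and compare open probability between the two applications within each patch.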